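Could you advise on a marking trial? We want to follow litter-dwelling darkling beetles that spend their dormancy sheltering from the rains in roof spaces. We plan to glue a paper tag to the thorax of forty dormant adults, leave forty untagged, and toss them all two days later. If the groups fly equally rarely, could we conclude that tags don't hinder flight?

You would be judging a handicap in animals that have been given no reason to exert themselves. When a system is idle, interfering with it often changes nothing visible. A peptide that unhooks a sodium channel from its anchor looks inert in resting sensory neurons, yet lowers conductance once they are sensitized, probably because extra surface channels then depend on that anchor.

Your tag is in the peptide's position. If the untagged beetles stay folded up, even a crippling tag will look harmless, and you could lose a season's dispersal data.

Dormant darkling beetles that can fly may not respond to tossing at all. They do fly from wetness, probably because they are seeking dry shelter. Stand an earthen tile in a tray, away from the walls, and add water until it is half covered. Put about twenty beetles on the wet surface, testing tagged and untagged batches for the same time. Interpret the comparison only if the untagged ones fly, and limit your conclusion to takeoff.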